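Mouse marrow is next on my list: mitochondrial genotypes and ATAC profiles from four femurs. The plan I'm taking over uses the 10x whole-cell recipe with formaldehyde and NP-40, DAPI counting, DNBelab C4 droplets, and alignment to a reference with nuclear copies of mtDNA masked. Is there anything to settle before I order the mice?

Most people would ask about mitochondrial reads being lost to similar nuclear sequences, but the masked reference covers that.

I'm less comfortable with fixing for one platform and amplifying on another. Chemical changes made early remain on the template, and a different reaction may struggle with them. Here that means protein–DNA crosslinks, which possibly block copying once the cells are encapsulated. Formaldehyde on C4 leaves cell lines with only around 15% mitochondrial fragments, so I'd risk discarding many marrow cells for inadequate coverage.

I'll rewrite the fixation to use cold absolute methanol. On this platform it recovers far more mtDNA, about half of all fragments in marrow, and gives better transcription start site enrichment. The washed pellet goes into 1 mL of precooled methanol for 10 minutes on ice. After 5 minutes at 300 × g and 4°C, I'll wash gently in cold PBS and continue with 0.1% NP-40, omitting Tween-20 and digitonin.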